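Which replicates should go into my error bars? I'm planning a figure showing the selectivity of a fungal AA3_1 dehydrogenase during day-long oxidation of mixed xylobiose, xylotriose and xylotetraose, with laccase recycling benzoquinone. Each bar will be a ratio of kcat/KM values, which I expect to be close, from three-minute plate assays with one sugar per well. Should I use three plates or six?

Before counting plates, notice that you would be replicating one kind of reaction to make a claim about another. Repetition narrows the uncertainty of a prediction without testing whether it transfers, so a systematic difference survives however many repeats you add.

Your wells lack both the competing sugars and the hours of acceptor recycling. Six plates could give tight bars near one while the real conversion leaves xylobiose far behind. For one AA3_1 enzyme, the longer xylo-oligosaccharides go several times faster in a mixture although the constants differ by less than twofold. This is unexplained and may not hold for yours, but it means that close constants don't establish even consumption.

Spend the replication on the conversion itself. Set up three independent mixtures at 5 mM of each sugar, alongside triplicates of each sugar alone, using your intended acceptor system and the same enzyme doses per reducing end. Sample at roughly 1, 3 and 7 hours, and again at 24, measuring every sugar and acid by calibrated chromatography. For each partly converted sample, calculate ln(1 − fA)/ln(1 − fB), where f is the fraction oxidized. Plot the mean and spread across reactions beside the kcat/KM ratio with its own uncertainty.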